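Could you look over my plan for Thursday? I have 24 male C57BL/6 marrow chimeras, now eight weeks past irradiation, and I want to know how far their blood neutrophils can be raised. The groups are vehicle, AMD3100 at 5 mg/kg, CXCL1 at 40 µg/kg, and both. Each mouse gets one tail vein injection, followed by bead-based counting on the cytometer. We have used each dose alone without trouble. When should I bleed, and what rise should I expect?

Change the combination group first. Given simultaneously, these doses can rapidly kill mice, including wild types, even though each is tolerated alone.

1. Take a baseline sample, give AMD3100, wait 20 minutes, and then inject CXCL1 intravenously. Do not premix them or give them back to back.
2. Give the other groups matching vehicle injections, and call the second injection time zero.
3. Try this in a few mice before Thursday, with humane endpoints agreed. Watch continuously after CXCL1. If they show distress, stop and reconsider dose, route and interval.
4. Take small bleeds at one, two and three hours. Report absolute counts and each count divided by that animal's baseline.

Expect roughly 8 times baseline with either agent and 10 to 14 times with the staggered pair. That is roughly additive, so initially dilute combination samples about twofold more.

The evidence for lethality is thin and results differ between labs. Use your pilot to confirm that staggered animals stay well and that their counts exceed those of both single-agent groups.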